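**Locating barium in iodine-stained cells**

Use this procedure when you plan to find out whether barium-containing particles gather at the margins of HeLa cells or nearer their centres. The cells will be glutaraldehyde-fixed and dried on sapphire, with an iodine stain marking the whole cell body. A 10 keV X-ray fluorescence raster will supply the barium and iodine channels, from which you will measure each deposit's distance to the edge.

1. **Confirm that label and outline come from one raster.** Scan order matters when a 14–15 keV label map is paired with a separate 5 keV outline, during which fixed, dried cells can appear to shrink. Labs differ in seeing this, so that design calls for a local check. Here, 10 keV gives both signals and there is no order to choose.

2. **Scan the whole cell with a border of bare sapphire.** The border provides the background against which you will define the edge.

3. **Fit barium and iodine from each pixel's spectrum.** Their emission lines lie close together, and fitting helps to separate them.

4. **Trace the boundary from iodine.** An extra sulfur scan would cost time and introduce a second image that might not match.

5. **Overlay the channels without shifting or rescaling.** Each pixel's signals are simultaneous, so they stay aligned even if the cell changes size.

6. **Measure directly on that overlay.** It shows particles and boundary as they were when scanned, so report those distances as usual.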